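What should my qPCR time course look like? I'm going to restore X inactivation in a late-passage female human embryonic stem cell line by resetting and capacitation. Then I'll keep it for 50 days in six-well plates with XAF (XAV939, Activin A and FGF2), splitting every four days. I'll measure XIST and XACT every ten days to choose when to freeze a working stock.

Best answer: You are repairing something that these cells have already lost once, then returning them to prolonged culture. A repair needn't be permanent, and retaining one component of the repair procedure doesn't necessarily make it so.

For you that component is Wnt inhibition, and it doesn't keep the X silent in XAF. Expect XIST to start high and fall to essentially nothing by day 50, although the timing is known for only one line and the cause isn't known at all. Bulk XACT may fall as well. You could read that as silencing becoming firmer, and freeze your stock just when it is most eroded.

Freeze at the end of capacitation instead, and do any expansion in E8, where XIST persists at day 50 near its three-week level. Keep the XIST qPCR, but add H3K27me3 staining with RNA-FISH at baseline, three weeks and harvest. XACT alone is unreliable even in single nuclei, as it can stay on after inactivation. Score an XIST cloud overlapping an H3K27me3 domain as an inactive X, and the loss of both as erosion.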